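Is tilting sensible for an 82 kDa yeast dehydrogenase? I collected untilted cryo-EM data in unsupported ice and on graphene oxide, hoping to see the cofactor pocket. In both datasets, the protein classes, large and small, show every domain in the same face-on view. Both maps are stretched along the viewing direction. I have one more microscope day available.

Yes, collect a trial set at 30–35°. Reclassifying first pays off when unsupported ice gives a truncated map, because abundant partial molecules can mask intact ones in other orientations. Your classes already show every domain and the same view on both grids, so there is no partial majority to remove. This is ordinary preferred orientation. Tilting costs signal and has mixed results, but it can improve maps below 100 kDa. Spend the rest of the day on it if the trial shows new views with clear secondary structure and less stretching.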